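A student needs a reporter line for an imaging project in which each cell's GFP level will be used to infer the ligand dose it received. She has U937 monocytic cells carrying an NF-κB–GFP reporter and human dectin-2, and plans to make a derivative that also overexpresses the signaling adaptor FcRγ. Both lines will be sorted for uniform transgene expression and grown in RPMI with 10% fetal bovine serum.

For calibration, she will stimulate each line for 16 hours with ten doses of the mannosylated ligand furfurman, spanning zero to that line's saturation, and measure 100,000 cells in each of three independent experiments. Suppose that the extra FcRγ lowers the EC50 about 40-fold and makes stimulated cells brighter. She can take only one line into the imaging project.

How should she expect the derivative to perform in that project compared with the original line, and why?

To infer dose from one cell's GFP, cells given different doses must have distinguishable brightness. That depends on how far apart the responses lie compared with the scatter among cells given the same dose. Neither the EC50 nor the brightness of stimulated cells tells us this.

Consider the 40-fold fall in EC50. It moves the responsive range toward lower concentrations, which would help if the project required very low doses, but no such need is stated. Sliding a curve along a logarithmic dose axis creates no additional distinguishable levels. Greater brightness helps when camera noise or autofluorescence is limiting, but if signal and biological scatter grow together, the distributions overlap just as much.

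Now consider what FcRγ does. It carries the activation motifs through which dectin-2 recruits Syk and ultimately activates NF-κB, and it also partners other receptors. More adaptor should therefore amplify the response to anything dectin-2 binds. Is a well without furfurman really free of ligand? Dectin-2 recognizes high-mannose glycans, and the cells themselves carry some, as may serum proteins. Binding too weak to matter in the original line could activate one that is 40 times more sensitive.

The likely result is a bright baseline that varies with each cell's exposure to those glycans. Low doses would be lost in that background, while downstream components still limit the maximum response. Sorting for uniform transgenes would not remove this stimulus, and measuring 100,000 cells would define the overlapping distributions without narrowing them.

She should expect the derivative to report dose less reliably and plan on taking the original line, confirming the choice from the overlap between doses in her calibration, including zero. To test the explanation, she can culture the derivative for about 48 hours in 25 mM mannose or galactose. A baseline that falls only with mannose would support recognition of the culture's own glycans.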